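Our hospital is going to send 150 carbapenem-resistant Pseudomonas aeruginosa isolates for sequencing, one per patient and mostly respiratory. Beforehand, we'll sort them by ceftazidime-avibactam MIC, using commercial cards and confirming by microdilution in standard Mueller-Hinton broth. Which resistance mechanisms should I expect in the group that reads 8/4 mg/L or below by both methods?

**Best answer:** You are predicting what cells carry from how they behave, using two tests with similar growth conditions. When both withhold something that an enzyme needs, both can miss it, and their agreement adds little.

Here the ingredient is zinc. Metallo-β-lactamases (MBLs) such as VIM aren't inhibited by avibactam, so their producers ought to land in your resistant group. But media for both methods can contain only about 0.02 mM zinc, apparently too little for some strains to show resistance. That explanation rests on few isolates, but labelling your susceptible group "MBL-negative" could certainly hide producers.

Expect mostly other mechanisms, such as OprD loss with efflux or AmpC overproduction, and possibly a few MBL carriers. Roughly 3–10% of P. aeruginosa carriers test susceptible, depending on the collection. That is a share of carriers, so your number also depends on how common they are locally.

Keep MBLs possible until you've looked directly. Search every genome for them, and wherever treatment can't wait for sequencing, recommend PCR or a lateral flow assay for NDM, VIM and IMP first. Tell the treating team that a carrier's susceptible result is unreliable. Before attributing any mismatch to zinc, inspect the gene for truncation and check enzyme activity by the EDTA-modified carbapenem inactivation method.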